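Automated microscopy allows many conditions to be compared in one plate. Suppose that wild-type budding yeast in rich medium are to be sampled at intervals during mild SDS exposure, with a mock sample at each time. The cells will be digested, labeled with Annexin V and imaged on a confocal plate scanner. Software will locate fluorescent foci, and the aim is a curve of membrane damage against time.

A curve built from all foci starts above zero, because digested yeast display Annexin V at bud scars before any stress is added. The software needs a second image to recognize those sites. Calcofluor white provides it by staining chitin, which forms a ring at each scar.

The analysis should outline the cells, identify chitin rings by shape, and remove the Annexin V foci that lie on them. For each well, it then divides the number of cells with a remaining focus by the number examined. Removing all chitin-positive pixels is a serious mistake, since the foci induced by SDS coincide with chitin spots and would vanish too.

Mock wells should be inspected by eye before the whole plate is processed. The scar background is known only from images, so its frequency has to be measured in the strain at hand. Most mock foci should lie on rings, whereas widespread staining suggests cell death or injury during digestion. When the mock wells pass, plot the percentage of cells with off-ring foci over time for both series.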